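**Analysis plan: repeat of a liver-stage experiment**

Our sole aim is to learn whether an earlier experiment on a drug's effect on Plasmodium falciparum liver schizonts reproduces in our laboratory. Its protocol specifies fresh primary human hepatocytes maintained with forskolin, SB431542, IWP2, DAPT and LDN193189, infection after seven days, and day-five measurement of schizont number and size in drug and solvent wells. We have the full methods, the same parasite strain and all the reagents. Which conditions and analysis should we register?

Schizont counts and sizes arise jointly from the parasite, the host cells, the medium and the treatment. Any drug effect estimated from them belongs to the conditions under which it was measured.

Medium choice becomes a problem when a laboratory designing a new assay assumes that this maintenance cocktail will also favor the parasite. In week-old primary human hepatocytes it poorly supports falciparum schizont number and size, although three of its ingredients are helpful one at a time. A new assay should default to B27 medium with IWP2 for size and maturation, or with either SB431542 or DAPT for numbers.

Our only question, however, is whether the earlier result reproduces. If we changed the medium, a disagreement could reflect either that change or a failure to replicate. The original cocktail is therefore the right choice.

1. We will register the original endpoints, exclusion rules and statistical test, along with our definition of agreement, before plating.
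2. We will prepare the original base medium and all five compounds at the specified concentrations, with the same solvent.
3. We will follow the original plating density, feeding schedule, inoculation and drug dosing, and record unavoidable differences such as the hepatocyte donor.
4. Within each run, drug and control wells will share a donor and a parasite batch.
5. On day five, an analyst unaware of the treatments will count and measure schizonts using the original criteria.
6. We will calculate the drug effect on each endpoint by the original method and report it with its confidence interval beside the earlier estimate.
7. We will report the absolute control counts and sizes, and state whether our registered definition of agreement is met.

We will register the protocol with its five-compound medium unchanged and carry out the repeat as written.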